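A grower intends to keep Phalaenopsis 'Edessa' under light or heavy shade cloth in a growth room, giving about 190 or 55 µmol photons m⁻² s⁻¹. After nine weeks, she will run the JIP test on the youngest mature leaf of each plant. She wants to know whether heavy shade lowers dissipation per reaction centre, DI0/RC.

**1. What is the usual analysis, and where does it fall short?**

One would test the standard DI0/RC values directly. They assume no excitation passes between photosystem II units, yet estimates of this connectivity run higher in dimly grown 'Edessa'. An apparent drop in dissipation can stop being significant once connectivity is included.

**2. What should she calculate as well?**

Each dark-adapted trace supplies F50, F100 and F300 (times in µs), FJ (2 ms) and Fm (maximum). She needs:

W = (F100 − F50)/(FJ − F50)
WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
VJ = (FJ − F50)/(Fm − F50)
C = (WE − W)/[VJ × W × (1 − WE)]

She then multiplies each DI0/RC by that trace's 1 + C, compares the factors between cloths, and applies the same test to both sets of fluxes.

**3. What if only the uncorrected difference is significant?**

Neither version automatically wins. Greater sharing probably explains the changed curvature, but leaf optics or different photosystem II types might contribute. She should show both results and conclude that the evidence for lower dissipation depends on the connectivity model.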